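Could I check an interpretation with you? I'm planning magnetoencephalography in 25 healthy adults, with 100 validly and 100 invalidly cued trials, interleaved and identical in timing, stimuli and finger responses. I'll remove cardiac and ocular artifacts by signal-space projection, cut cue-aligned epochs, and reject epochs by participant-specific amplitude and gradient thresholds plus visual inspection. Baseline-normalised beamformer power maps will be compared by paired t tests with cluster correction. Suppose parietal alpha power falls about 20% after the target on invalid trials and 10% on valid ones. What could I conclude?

Your equal trial counts are the useful detail, because cueing studies often have far fewer invalid trials and therefore noisier estimates in that condition. Artifact rejection could in principle bring an imbalance back, but it would have to remove considerably more of one trial type, consistently across participants.

There is little reason for that here. The trials are interleaved, with the same timing, stimuli and movements, and each person's thresholds apply to both conditions. Blinks, drift and muscle activity should therefore cost both about equally. Even retaining 80 trials in one and 90 in the other would change the standard error by only about 6%. Fewer trials also mainly make average power less precise without systematically lowering it, so such an imbalance would not turn a 10% decrease into a 20% one. Giving the retained counts in your methods is sufficient.

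If the paired contrast survives cluster correction, you can conclude that invalidly cued targets produce stronger parietal alpha suppression than validly cued targets, by about 10 percentage points of baseline power. With stimuli and responses matched, this is an effect of cue validity, consistent with greater parietal engagement when attention has to be reoriented to the target. Report both decreases, the paired difference with its variability across the 25 participants, and the corrected cluster p value.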